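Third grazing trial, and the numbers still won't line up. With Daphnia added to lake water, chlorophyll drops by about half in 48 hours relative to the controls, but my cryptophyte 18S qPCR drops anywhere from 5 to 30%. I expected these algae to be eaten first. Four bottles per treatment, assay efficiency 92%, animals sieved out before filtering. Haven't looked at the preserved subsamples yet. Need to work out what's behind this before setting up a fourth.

My best bet is that the assay also counts colourless, bacteria-eating cryptophytes, which can be abundant and hard to tell from the algae by 18S. If they're eaten less or regrow faster, they'd mask the loss. I could also be measuring DNA from eaten cells, since faeces and fragments pass the sieve and reach the filter. Measurement scatter comes next, as a halving is only about one cycle. Or the lost chlorophyll belonged mostly to other algae.

I'll count the preserved subsamples first, aiming for 200 to 400 chloroplast-bearing cryptophytes per bottle, and base grazing rates on those. If they've halved or more, colourless cells or leftover DNA are likely, and general cryptophyte FISH, scored for chloroplasts, would show whether colourless cells persisted. If they've barely fallen, I'll check which algae did disappear.

I'll also rerun the extracts on one plate, neat and diluted tenfold, to check for plate effects and inhibition. If I still need a fourth trial, I'll spike the lysis buffer with a recovery standard and count both cell types at 0, 24 and 48 hours.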